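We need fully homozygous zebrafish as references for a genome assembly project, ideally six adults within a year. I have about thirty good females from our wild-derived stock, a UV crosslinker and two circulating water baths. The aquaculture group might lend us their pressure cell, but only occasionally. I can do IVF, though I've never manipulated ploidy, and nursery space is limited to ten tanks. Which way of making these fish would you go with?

I'd use heat-shock gynogenesis, which doubles the maternal haploid genome to give complete homozygosity in one generation, using equipment you already own. Early pressure leaves regions distal to crossovers heterozygous, and late pressure is only worth borrowing the cell for if heat fails.

1. Collect sperm in ice-cold Hanks' solution and irradiate a thin layer at 254 nm. Try 15–120 seconds, choosing the lowest dose giving good fertilization and exclusively short, stocky haploids.
2. Fertilize and hold at 28°C. At 18 minutes after activation, transfer eggs in a mesh basket to 42°C for two minutes, then return them. Embryos tolerate heat best in the brief gap between pronuclear fusion and first mitosis. This can shift and may not mean more adults, so compare 16, 18 and 20 minutes with the traditional 13 and 22 in your first clutches, counting swimming larvae per egg.
3. Keep an unshocked portion of every clutch. Normal diploids there suggest incomplete sperm inactivation.
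4. Screen all thirty females and reuse the best after two or three weeks, since recessive lethals make yields very uneven.
5. Genotype fin clips against both parents, then confirm homozygosity with short reads before assembly.

Budget several thousand eggs, as perhaps 1% or fewer will reach adulthood. Aim for 100–150 swimming larvae across your ten tanks by month four, leaving time for another round.

Each fish will be genetically distinct and sex ratios may be skewed. If you need identical animals, do a second round of gynogenesis from a homozygous female.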